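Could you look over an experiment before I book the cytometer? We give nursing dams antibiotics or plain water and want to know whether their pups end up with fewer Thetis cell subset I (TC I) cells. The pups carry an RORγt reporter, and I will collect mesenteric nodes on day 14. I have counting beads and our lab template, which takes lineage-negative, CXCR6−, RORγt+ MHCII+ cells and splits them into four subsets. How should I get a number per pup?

Take the RORγt requirement out of your TC I gate. This subset makes so little RORγt that your template would discard nearly half of it. RORγt-Cre fate mapping would leave most of those cells unlabelled too.

Start with live CD45+ singlets. Dump TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C positives, along with Siglec-F-high cells. Then take CXCR6−, MHCII-high, NCAM1+ events, placing the NCAM1 boundary with a fluorescence-minus-one control. Count all of them, whatever their reporter signal:

TC I per pup = events × (beads added ÷ beads acquired) ÷ fraction of sample stained.

Only then look at the reporter, with a reporter-free pup setting the threshold. A little over half should be positive in your controls. If almost all are, search the template for a surviving RORγt gate.

Give each pup's total and its positive and negative fractions. Please don't just double the template's count, since antibiotics might change RORγt expression without changing cell numbers. The expected shortfall rests on one reporter, age and site, so if the nodes are inflamed, confirm the negative cells by sorting and sequencing.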